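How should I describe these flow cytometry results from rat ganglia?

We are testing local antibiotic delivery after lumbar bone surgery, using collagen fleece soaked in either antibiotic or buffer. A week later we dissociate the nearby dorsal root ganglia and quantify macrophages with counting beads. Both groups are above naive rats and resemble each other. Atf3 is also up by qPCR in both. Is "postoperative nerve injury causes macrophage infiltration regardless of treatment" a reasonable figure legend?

Best answer: The customary reading assigns whatever drug and vehicle share to the operation, with Atf3 as confirmation. Its weakness is that your groups also share the fleece. Macrophages clear collagen, and a buffer-soaked piece can increase their numbers in ganglia and nerves it probably does not contact. Surgery without an implant can induce ATF-3 equally well with less accumulation, so your qPCR cannot identify the cause.

Here is how to find out.

1. Most importantly, run an implant-free operated group alongside both fleece groups, matching the exposure and bone work. Neither naive rats nor opposite-side ganglia can stand in for it.

2. Split every readout three ways. Operated without fleece minus naive gives surgery. Buffer fleece minus operated without fleece gives the implant. Antibiotic fleece minus buffer fleece gives the added drug effect.

3. Interpret Atf3 and cell numbers independently. If adding fleece changes only the latter, nerve injury is an insufficient explanation.

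4. Harvest near day 1 for injury, day 3 for inflammatory transcripts and day 7 for macrophages.

5. Back up the cytometry with ED1-positive cells per section area in both ganglion and spinal nerve. Whole-tissue CD68 mRNA may barely register a real change in counts.

6. Compare the time course with pain behavior and inflammatory genes before implying damage. Late arrivals could be doing cleanup or repair.

For now, your legend can say that macrophages rose in both implanted groups without a detectable antibiotic effect, that buffered fleece is a likely contributor, and that its effect cannot be separated from surgery here.

This rests on limited rat evidence and may not hold for every collagen or for implants enclosed in the disc, so check your own implant contrast. Distinguishing fleece from buffer takes a saline-soaked group, while testing a drug–fleece interaction also takes antibiotic without fleece.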